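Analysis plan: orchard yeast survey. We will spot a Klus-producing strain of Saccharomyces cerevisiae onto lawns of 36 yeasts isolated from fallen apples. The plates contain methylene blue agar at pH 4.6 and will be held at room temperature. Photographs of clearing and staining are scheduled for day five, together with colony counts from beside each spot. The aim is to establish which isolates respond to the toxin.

No isolate will be declared negative on day five. Clearing, staining and counts all reflect inhibition or death, so all three can miss a late, white, raised halo enriched in living, elongated cells.

Every lawn will also receive a cured derivative of the producer, verified to have lost its satellite double-stranded RNA and its ability to kill a sensitive strain. We will record rings every two days for two weeks. This schedule is untested, and we will adjust it if a known halo-forming pair becomes available.

At the endpoint, we will sample lawn beside the producer, beside the cured spot and far from both, whether or not a ring is visible. Using a counting chamber and one shape criterion, we will calculate the ratio of elongated to normal cells across about ten independent replicates.

Inhibition, death and shape will be reported separately. A halo will be attributed to the toxin only if the cured spot lacks one. "No response detected" will require all three outcomes to be absent after extended incubation with working controls.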